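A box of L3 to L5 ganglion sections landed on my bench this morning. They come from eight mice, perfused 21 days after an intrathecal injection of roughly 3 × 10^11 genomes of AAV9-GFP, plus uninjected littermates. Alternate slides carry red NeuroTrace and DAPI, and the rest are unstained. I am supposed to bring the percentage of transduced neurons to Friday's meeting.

The usual first move would be to hide GFP, circle the red neurons and ask how many are green. I'll start there, blinded, but that could drop the very cells expressing most strongly, because they sometimes lose Nissl staining at this dose.

So I need another pass through unsaturated GFP images, collecting uncircled cells whose size, shape and nucleus identify them as neurons. Anything questionable goes in a separate column. The littermates will fix my threshold for both passes. If I circle N neurons, find P positive, and collect A more positives, each mouse gets two figures: 100 × P/N and 100 × (P + A)/(N + A). The second is logical but untested, and I won't know whether A matters until I count.

Neither figure reveals neurons that are already gone. I'll note tight nests of little nuclei, which may be satellite cells filling their places, and use the spare slides for blind hematoxylin and eosin lesion scores. If there is damage, Friday's slide will show it and say "of surviving neurons."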